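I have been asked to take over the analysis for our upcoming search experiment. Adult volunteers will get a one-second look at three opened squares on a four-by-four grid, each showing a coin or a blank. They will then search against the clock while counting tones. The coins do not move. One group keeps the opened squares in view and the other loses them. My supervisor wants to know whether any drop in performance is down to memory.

What would a wasted pick actually tell me? Someone who selects exactly those three squares, blanks too, has remembered all three positions. With hidden demonstrations in this task, about a seventh of adults do that habitually, and they supply much of the extra error. My mean would make it look as though everybody forgot a little. Clearer instructions and a short practice won't get rid of it.

So I need a classification for each person. I'll schedule zero to three coins equally often and tally omitted coins apart from repeated blanks. Anyone reproducing the full display on 50% or more of blank-containing trials counts as a copier. Then I'll compare proportions with the visible group, keeping timing and instructions matched.

Could I remove them and call the remainder memory? No. Perhaps they take it for a recall test, but perhaps they copy because holding positions and payoffs together is too hard. Nor would finding few copiers prove forgetting, since sloppy copying slips through.

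If they're common in either group, my supervisor gets the total with the copiers broken out beside it.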